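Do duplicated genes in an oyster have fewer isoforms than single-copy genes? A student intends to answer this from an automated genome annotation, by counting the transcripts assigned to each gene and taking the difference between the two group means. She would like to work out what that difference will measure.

Subtracting the means takes each listed count as exact, which is unsafe when counts end at a ceiling. They end at ten in Ensembl's Atlantic salmon Ssal_v3.1, release 112, so the oyster file deserves a check.

An annotation pipeline builds transcript models from evidence and retains some of them. Assume that it retains at most c per gene. This step is a supposition, since scarce evidence or strict filters could also make counts run out.

Among N genes, let a fraction p sit at c, with an average of e models omitted from each. The total loses N × p × e, so the mean loses p × e. The difference between groups 1 and 2 therefore shifts by p₂e₂ − p₁e₁, which could create or conceal a gap. The file reveals each p but neither e.

The student should therefore tabulate distinct transcripts per gene in the unfiltered GTF first. A smoothly thinning tail permits the usual analysis. At an abrupt stop or pile-up, she should report the top category as "c or more", with each group's share in it.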